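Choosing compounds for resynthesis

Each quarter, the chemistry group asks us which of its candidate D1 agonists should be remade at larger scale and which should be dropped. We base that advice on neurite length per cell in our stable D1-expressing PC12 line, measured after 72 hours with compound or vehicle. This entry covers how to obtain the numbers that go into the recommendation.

Neurite totals in this line include growth apparently caused by the cells' own dopamine, despite stable selection. Ordinary plates can therefore make useful compounds look inactive.

1. Maintain and seed cells in 10 µM haloperidol, so neurites do not accumulate beforehand.
2. Rinse thoroughly a day later, because leftover antagonist weakens responses.
3. Keep dopamine depleted with 10 µM reserpine in compound and vehicle wells, or the background returns.
4. Subtract the reserpine vehicle value, and drop nothing unless the control agonist, 10 µM SKF81297, worked.
5. Report activity only, since these conditions are unvalidated for ranking potency.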